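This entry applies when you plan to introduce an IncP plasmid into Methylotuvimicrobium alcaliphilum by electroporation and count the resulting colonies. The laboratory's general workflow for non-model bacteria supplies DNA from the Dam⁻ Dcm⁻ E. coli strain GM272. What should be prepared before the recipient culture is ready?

GM272 is the detail that matters: a plasmid that transforms this organism from Dam⁺ Dcm⁺ TOP10F gives no colonies from GM272 or Dcm⁻ C2523. Either the missing methylation prevents transformation, or those hosts yield poorer DNA.

1. Remake the plasmid in TOP10F, the source that works.
2. Wash recipients in autoclaved Milli-Q water to remove salts.
3. Pulse 1 µg at 1.8 kV in a 1 mm cuvette, recover for 12 hours and plate everything, because colonies are scarce.
4. For a new plasmid or strain, whose preference could differ, compare both sources in parallel and keep the consistently better one.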